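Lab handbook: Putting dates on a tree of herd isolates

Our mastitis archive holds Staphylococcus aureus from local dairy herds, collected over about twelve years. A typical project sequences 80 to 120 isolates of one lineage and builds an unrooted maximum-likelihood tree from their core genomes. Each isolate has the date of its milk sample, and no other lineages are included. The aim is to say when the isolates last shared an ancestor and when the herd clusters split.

Most people first root the tree by root-to-tip regression and then date it, using TreeTime or `rtt` followed by node.dating. Regression treats related tips as independent, so it can misplace the root and force branch durations that contradict their substitution counts. Even under a correct strict clock, roughly 20-40% of such fits may fail diagnostics, against a few percent with the right root. That guide rests on simple simulations and says nothing about the size of date errors, so check each project.

1. Use regression only to explore temporal signal. A high R² validates neither root nor clock.

2. **Estimate the root and dates together.** This step matters most, because it lets individual branches inform the root. With branch lengths in substitutions, run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Both treedater and LSD also work with root search enabled. If you need TreeTime afterwards, fix this root in it, although that workaround is untested.

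3. Run DiagnoDating's posterior predictive check to see whether the fit reproduces your data. Simulate substitutions on the dated tree, then compare the mean, variance and maximum of branch lengths, and the internal branches' share of total length, with the observed values. Correct for false discovery rate.

4. Obtain posterior trees, because point estimates give underdispersed residuals. If you have only a point estimate, multiply its durations by the rate and run BactDating briefly under a continuous strict clock, fixing the clock and coalescent rates.

5. Test residuals to expose conflicting branches. For a branch with l substitutions, draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. Test qnorm(u) against N(0,1) by Anderson-Darling and report the median p-value across trees.

6. If a regression-rooted fit gives p < 0.05, suspect the root first, refit jointly and compare placements. If failure persists, inspect extreme branches and consider rate variation, recombination, population structure or weak temporal signal. Passing does not prove the dates correct.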